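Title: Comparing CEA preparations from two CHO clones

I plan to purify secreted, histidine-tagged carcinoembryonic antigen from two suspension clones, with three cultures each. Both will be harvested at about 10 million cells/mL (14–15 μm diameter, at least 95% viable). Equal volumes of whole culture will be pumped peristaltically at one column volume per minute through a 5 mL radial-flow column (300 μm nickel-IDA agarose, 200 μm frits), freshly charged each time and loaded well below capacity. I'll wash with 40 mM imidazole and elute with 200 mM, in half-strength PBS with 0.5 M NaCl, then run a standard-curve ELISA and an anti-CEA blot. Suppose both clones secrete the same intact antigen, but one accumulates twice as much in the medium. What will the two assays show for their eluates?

The ELISA should show about twice as much CEA in the eluate from the higher-producing clone, given equal elution volumes. The blot should show the same broad band for both clones, at roughly 150–200 kDa for full-length glycosylated CEA, with about twice the signal from the higher producer if equal volumes are loaded and detection is unsaturated.

Both preparations contain the same protein with the same tag, and the freshly charged column is well below capacity. It should therefore capture and release about the same fraction from each. Any modest loss in the flow-through or the 40 mM imidazole wash will be proportional, preserving the ratio.

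Loading whole culture might seem to risk breaking cells and releasing proteases and DNA, but that would require trapping or strong shear. The cells are 14–15 μm across, the frit openings are 200 μm, and even the narrowest gaps between tightly packed 300 μm beads are roughly 45 μm. Cells can pass through, and 5 mL/min spread across a radial bed is a gentle flow. A single pass through the peristaltic pump should damage few of them. Both harvests also have the same density and high viability, so the little material released will be similar and will mostly leave during loading and the high-salt wash. Heavily glycosylated CEA is fairly resistant to proteolysis as well. There is no reason to expect appreciable degradation or a distorted comparison.

With samples diluted into the range of the ELISA standard curve, the three cultures per clone should give a mean ratio near 2:1, with ordinary culture and assay scatter. The blot will be broad because of variable glycosylation, and it should show no clone-specific fragments or shift in mobility. If you load equal amounts of CEA instead of equal volumes, the lanes should look essentially alike.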